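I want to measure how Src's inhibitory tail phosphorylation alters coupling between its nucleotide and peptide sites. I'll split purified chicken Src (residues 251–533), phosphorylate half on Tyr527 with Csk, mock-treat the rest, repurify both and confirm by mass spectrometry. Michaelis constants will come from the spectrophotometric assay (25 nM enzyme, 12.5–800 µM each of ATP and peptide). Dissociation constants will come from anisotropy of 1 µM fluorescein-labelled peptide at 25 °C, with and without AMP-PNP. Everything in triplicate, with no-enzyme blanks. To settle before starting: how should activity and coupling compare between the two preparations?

The key question is what phosphorylated Tyr527 can bind in this construct. It inhibits Src by docking onto the SH2 domain, which, together with SH3 binding to the linker, clamps the kinase in its inactive conformation. Residues 251–533 include the tail but lack both SH2 and SH3. Csk can add the phosphate and mass spectrometry can confirm it, but the clamp cannot form.

Truncation might also alter the coupling itself. However, both substrate sites lie within the kinase domain and both preparations share the truncation, so this would limit extrapolation without creating a difference between them. Unequal Tyr416 autophosphorylation during treatment could create one, so include ATP in the mock and check that site in both samples.

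I expect essentially the same activity, Michaelis constants, peptide dissociation constants and AMP-PNP effect in the two preparations. That null result would say nothing about how the tail regulates intact Src. To answer your question, use SH3–SH2–kinase Src with its tail (approximately residues 83–533) or full-length protein, compare it with and without Csk treatment, and include a Y527F control. Keep the isolated domain as the comparison in which tail phosphorylation should have little effect.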